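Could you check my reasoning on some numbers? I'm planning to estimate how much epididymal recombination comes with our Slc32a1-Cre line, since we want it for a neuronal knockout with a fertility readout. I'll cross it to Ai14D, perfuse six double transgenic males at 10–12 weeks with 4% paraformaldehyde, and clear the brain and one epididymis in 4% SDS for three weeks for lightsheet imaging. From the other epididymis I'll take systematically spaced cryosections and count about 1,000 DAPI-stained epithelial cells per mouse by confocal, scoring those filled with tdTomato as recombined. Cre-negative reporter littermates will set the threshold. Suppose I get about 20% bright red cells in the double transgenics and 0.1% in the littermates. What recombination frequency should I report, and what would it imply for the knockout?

Cre-negative littermates control for autofluorescence and reporter leak, but they also lack red neurons, so imported tdTomato would not cancel. However, imported protein would have to fill a fifth of the epithelium brightly while sparing neighbouring cells. Uptake should give faint or punctate signal, and labelled nerves would appear as fibres, so this is an unlikely explanation. The counted tissue also avoids SDS clearing and any associated fluorescence loss.

The more important difference is between the reporter and the intended floxed gene. Ai14 recombines readily and lights up after one excision, whereas a knockout usually needs two, at a locus with its own efficiency. Reporter frequency therefore does not calibrate gene loss.

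The figure to report is about 20% of epididymal epithelial cells recombined at Ai14, with the variation among the six males and the segments sampled. Subtracting the 0.1% background changes nothing material. This shows that the line is not neuron-restricted, so a fertility defect could have an epididymal contribution, particularly if the red cells cluster in one segment. The fraction losing both target alleles may well be lower. Before attributing infertility to neurons, check expression and deletion of the target gene in epididymal epithelium.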